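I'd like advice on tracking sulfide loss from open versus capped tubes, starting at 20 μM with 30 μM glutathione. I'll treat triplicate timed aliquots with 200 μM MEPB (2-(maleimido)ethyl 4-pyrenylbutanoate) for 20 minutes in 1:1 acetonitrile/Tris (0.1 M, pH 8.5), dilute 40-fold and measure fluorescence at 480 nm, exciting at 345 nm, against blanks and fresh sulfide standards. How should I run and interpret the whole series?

MEPB detects sulfide because one sulfide adds to two maleimides, holding two pyrenes close enough to form an excimer that emits near 480 nm. Glutathione also reacts, but it has only one thiol, so its adduct carries a single pyrene and emits mainly around 380–400 nm. After your dilution, total pyrene is about 5 μM, far too little for appreciable excimer formation between separate molecules.

Nor will glutathione exhaust the probe. It consumes at most 30 μM and sulfide another 40 μM, leaving at least 130 μM. It should therefore neither inflate nor materially suppress your readings, and you can run the assay as planned.

Fill all tubes from one freshly made solution, keeping volume, temperature, pH and agitation the same. Use a separate, nearly full capped tube for each time point so that sampling does not vent it. Start with roughly 0, 5, 15, 30, 60 and 120 minutes, adding each aliquot straight to probe and capping it for the 20-minute reaction. Take standards spanning 0–20 μM in the same sample matrix through identical steps.

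Subtract blanks, convert to concentration and plot the fraction remaining against time, fitting rate constants if the decay is exponential. Expect faster loss from open tubes, especially at lower pH, where more sulfide is volatile H₂S. The capped series gives your background loss, and the additional loss from open tubes measures the effect of air exposure, through escape and any extra oxidation.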